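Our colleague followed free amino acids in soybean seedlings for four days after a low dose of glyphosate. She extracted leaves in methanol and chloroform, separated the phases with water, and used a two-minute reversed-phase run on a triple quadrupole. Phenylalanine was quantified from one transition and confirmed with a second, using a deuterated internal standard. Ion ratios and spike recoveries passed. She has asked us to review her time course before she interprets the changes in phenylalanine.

Those quality checks cannot establish that the phenylalanine came from the leaf. Glyphosate can raise arogenate, and roughly half of that may become phenylalanine during a water partition. Treated seedlings could therefore read falsely high relative to controls, while the deuterated standard corrects only for losses.

She should re-extract stored tissue, adding 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10 to each 175 µL of cleared extract. The freeze-dried upper phase should be dissolved in 100 µL of 80% methanol with 1 mM NaOH.

A triple quadrupole offers no protection against the second problem. Arogenate forms phenylalanine ions within the instrument, and these pass both transitions. Her fast run may merge the compounds, so she should use zwitterionic HILIC and integrate only the peak matching authentic phenylalanine, leaving out the later arogenate peak.

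The size of the bias in soybean is uncertain. She can check it at each time point with a parallel aliquot prepared with water and no NaOH, where extra phenylalanine alongside reduced arogenate would indicate conversion.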